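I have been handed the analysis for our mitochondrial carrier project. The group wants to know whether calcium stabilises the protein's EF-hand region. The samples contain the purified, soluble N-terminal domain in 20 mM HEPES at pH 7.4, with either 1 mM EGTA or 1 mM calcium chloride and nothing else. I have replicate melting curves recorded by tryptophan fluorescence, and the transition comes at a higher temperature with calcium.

Before fitting, I should ask what else changes when calcium is removed. Comparing EGTA with calcium at low salt can mislead when a carrier sits in anionic liposomes. The headgroups lose their counter-charges, uptake can vanish, and restoring calcium looks like regulation. For that experiment I would keep about 1.5 mM free magnesium on both sides and run a construct without the sensor.

These samples, however, hold a soluble domain with no lipid, and the signal comes from the protein itself. There is no bilayer for calcium to rescue, so the ordinary comparison answers the question and I need no magnesium replacement.

I will fit each curve to a single transition with sloping baselines, provided its shape supports that, and take the midpoint as the apparent melting temperature. Then I will subtract the EGTA mean from the calcium mean and calculate a confidence interval from the replicates. If the shift clearly exceeds the scatter, I will report that calcium stabilises the domain. Whether it changes transport is a separate question.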